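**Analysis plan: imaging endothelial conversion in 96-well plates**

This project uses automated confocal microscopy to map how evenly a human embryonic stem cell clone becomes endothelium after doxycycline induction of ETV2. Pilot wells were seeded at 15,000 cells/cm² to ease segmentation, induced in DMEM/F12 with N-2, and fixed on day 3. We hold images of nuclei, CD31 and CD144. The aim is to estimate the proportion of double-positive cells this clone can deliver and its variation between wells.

The pilot may understate attainable purity, because N-2 supplies insulin and the wells were sparse. The main plates will therefore receive 100,000–300,000 cells/cm² and, once nearly confluent, three days of plain DMEM/F12 with 1 µg/mL doxycycline as the sole additive. Segmentation will be adapted to crowded fields. We will divide double-positive cells by all intact nuclei and report counts separately, accepting losses that later expansion can replace. This medium's advantage is inconsistent across laboratories, so each plate will include equally dense N-2 wells as a check.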